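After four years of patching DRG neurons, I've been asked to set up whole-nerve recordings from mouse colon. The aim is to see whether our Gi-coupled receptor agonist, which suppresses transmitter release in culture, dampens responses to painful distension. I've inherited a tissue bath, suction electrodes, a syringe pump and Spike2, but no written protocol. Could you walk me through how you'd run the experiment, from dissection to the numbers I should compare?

Use prolonged, high-pressure distension, since brief ramps probably release too little substance P to reveal a release inhibitor.

I'd record from the lumbar splanchnic nerve, which favours nociceptors. Remove the distal colon with its neurovascular bundle, flush, cannulate both ends and add a pressure transducer. Superfuse carbogenated Krebs at 6 ml/min and 32 to 34°C, with nifedipine and atropine (10 µM each) to stop contractions. Desheath a fine strand, suck it into a snug electrode and sample at 20 kHz.

After 30 minutes, run two 40 mmHg reference ramps at 1 ml/h, agreeing within 15%. Apply agonist, vehicle or 10 µM aprepitant (NK1 antagonist) in separate preparations, then ramp once to a supraphysiological 120 mmHg over about ten minutes.

Normalise baseline-subtracted firing to the second reference peak and compare pressure-response curves and areas, starting with eight mice each. Expect at most about a third less firing from inhibiting release. This protocol isn't widely validated, so trust a negative only if aprepitant works. Check compliance and confirm hits with your receptor's antagonist. Test brief 80 mmHg ramps separately, where inhibition suggests reduced excitability.

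This assay misses inhibition of central transmitter release, so if it's negative, try dorsal horn recordings.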